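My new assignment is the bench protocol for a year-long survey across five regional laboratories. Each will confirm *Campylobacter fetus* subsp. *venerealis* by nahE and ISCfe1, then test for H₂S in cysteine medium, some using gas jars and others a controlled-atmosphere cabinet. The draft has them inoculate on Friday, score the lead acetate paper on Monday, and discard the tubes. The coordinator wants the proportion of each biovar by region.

I will add a Wednesday reading and require L-cysteine transporter PCR on whatever is still negative then. Monday is only 72 hours in, when close to a fifth of intermedius isolates show nothing. Discarding tubes that day would inflate biovar venerealis everywhere, and the laboratories could agree with each other while sharing the error. I have no reason to think that a cabinet removes the lag.

Every site will keep its cultures sealed and microaerobic at 37 °C for the full five days, alongside both reference biovars and an uninoculated contamination control. The form will have a column for each day, and black paper in either will count as intermedius.

Wednesday should recover most of the stragglers. For the remainder, 714 bp will mean intermedius and 310 bp will mean venerealis, with PCR deciding and both results retained. Infections get notified without waiting.

Since this timing has not been widely tested, I will also have each site run PCR on all its early isolates to estimate its own miss rate.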